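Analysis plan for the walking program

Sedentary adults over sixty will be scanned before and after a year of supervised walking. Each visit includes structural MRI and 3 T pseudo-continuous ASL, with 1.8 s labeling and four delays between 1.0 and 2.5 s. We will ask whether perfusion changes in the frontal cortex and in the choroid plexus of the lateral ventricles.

Following arterial signal subtraction, we will regress each delay's difference image on gray matter, white matter and CSF fractions within 5×5 kernels, then quantify perfusion from the gray coefficients. CSF is included because it holds labeled water. Leaving it out would add approximately a tenth to cortical signal and three tenths to plexus signal. Its coefficient also captures arterial blood, so it will not serve as an exchange outcome. As accuracy remains unconfirmed in people, we will check against a two-tissue fit that reductions cluster beside fluid spaces.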